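**Study guide: what else moves the number?**

Extra reads suggest extra chromosomes, but that inference can fail in Hi-C, which sequences contacts between stretches of DNA. The inactive X is overcounted relative to the active X, possibly because its folding changes how many internal contacts are recovered.

Similarly, gene-silencing RNA hairpins are ranked by how much they dim a fluorescent reporter carrying their target. Long inserts can make good hairpins look weak, especially at distant sites, possibly through RNA folding or continued translation. Both readouts mix the wanted property with an incidental one.

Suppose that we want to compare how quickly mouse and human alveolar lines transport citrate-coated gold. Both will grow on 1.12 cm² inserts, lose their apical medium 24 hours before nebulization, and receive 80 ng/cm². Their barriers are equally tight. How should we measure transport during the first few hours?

Here too, an unintended difference may enter the readout and be credited to the cells.

| Case | Readout | Wanted | Incidental |
|---|---|---|---|
| Hi-C | Reads | Copy number | Folding |
| Hairpins | Dimming | Potency | Site position |
| Cultures | Basal gold | Transport | Surface liquid depth |

After a day in air, one line's liquid may be severalfold deeper. Its particles start more dilute and farther away, probably making its cells look slower.

Measure depth at exposure time by pipetting the liquid from about ten unrinsed spares per line. In µm, it equals 10 × volume (µL) / area (cm²); below 10 µm, use confocal imaging. Add the nebulized depth. At 2 and 24 hours, assay surface liquid (two rinses), cells and basal medium separately. If the deeper culture retains gold apically and then catches up, equalize depths before blaming its cells.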